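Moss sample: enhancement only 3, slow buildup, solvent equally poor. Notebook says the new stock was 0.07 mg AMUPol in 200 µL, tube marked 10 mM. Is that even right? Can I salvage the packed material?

No. At about 726 g/mol, that is 0.48 mM, and 10 mM needs 1.45 mg in 200 µL. Too little radical fits all three symptoms, and the moss is probably salvageable.

1. Make fresh stock with a weighable amount, such as 3.6 mg in 500 µL of your usual matrix, and relabel the old tube.
2. Unpack the moss and blot or spin off the liquid.
3. Mix with 50 µL of fresh stock for a few minutes, drain and repeat so retained liquid doesn't dilute it.
4. Repack and freeze promptly, since living moss can reduce the radical.

Buildup should shorten to several seconds as enhancement rises. If it doesn't, test the stock alone. Good enhancement there points to reduction by the moss, while poor enhancement suggests checking microwaves and temperature.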